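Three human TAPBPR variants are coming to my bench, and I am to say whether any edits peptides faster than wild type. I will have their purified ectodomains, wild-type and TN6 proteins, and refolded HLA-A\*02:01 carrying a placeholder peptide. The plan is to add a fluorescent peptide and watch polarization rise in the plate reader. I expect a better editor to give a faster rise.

Could an inactive variant look good here? I know that can happen when editing is inferred from surface MHC-I in tapasin-knockout human cells. Overexpressed intracellular TN6 rescues there despite its disrupted binding to folded MHC-I, which is why cell screens use the HLA-G transmembrane fusion.

My wells, though, will contain purified proteins and MHC-I that is already folded. I will be watching peptide exchange itself, with no cellular rescue to interpret. Faster loading reports activity directly, and I have no reason to reclone anything.

The placeholder should be moderately stable, so that little exchange happens unaided. I will include wells without TAPBPR to measure that background, and keep TN6 as the binding-defective control. Holding MHC-I and fluorescent peptide constant, I will titrate each ectodomain and fit every time course to a single exponential. Plotting apparent rate against TAPBPR concentration then gives one slope per protein.

I will run the assay as proposed and report variants with reproducibly steeper slopes than wild type as faster editors of HLA-A\*02:01.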